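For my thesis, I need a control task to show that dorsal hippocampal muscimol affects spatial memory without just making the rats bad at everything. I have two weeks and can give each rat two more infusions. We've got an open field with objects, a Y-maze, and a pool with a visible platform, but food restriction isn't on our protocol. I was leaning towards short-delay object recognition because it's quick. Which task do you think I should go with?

I'd use the visible platform. It tests vision, movement, motivation and simple learning, needs no food restriction, and is normally spared by dorsal hippocampal inactivation. Object recognition is sometimes impaired by dorsal hippocampal muscimol, even at a one minute delay, so a deficit would leave you unable to answer your question.

1. In week one, give two or three drug-free days of four trials, with a 60 second limit. Curtain off room cues and move the flagged platform and start point on every trial.

2. In week two, give muscimol and vehicle in counterbalanced order, at least 48 hours apart, using exactly the dose, volume and timing from your spatial experiment.

3. Measure path length, swim speed and wall hugging. Report the paired difference with its confidence interval, since a nonsignificant result alone doesn't show that performance was spared.

Keep pretraining brief, because an examiner could argue that an overlearned task was too easy to reveal anything. Also check that the dust caps are snug before swimming.

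If your spatial task was object location, object recognition with the same arena and delay matches the motivation and exploration demands much better, but it only works as a control if it is spared, so it risks your last two infusions. It is also the fallback if the rats can't swim with their implants. Its sensitivity to muscimol varies between labs, so if you use it, check novelty preference, sample exploration and locomotion against vehicle in your own rats. Skip Y-maze alternation, which is itself sensitive to hippocampal disruption.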